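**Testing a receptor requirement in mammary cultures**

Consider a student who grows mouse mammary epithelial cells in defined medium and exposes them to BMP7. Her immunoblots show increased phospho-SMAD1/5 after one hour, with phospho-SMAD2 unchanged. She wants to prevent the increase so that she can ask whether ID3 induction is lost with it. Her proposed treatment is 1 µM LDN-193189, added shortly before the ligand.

Use LDN-193189 by itself, as proposed. Whether this inhibitor is sufficient depends on the ligand. When TGF-β induces SMAD1/5 phosphorylation, the drug gives an incomplete block, and a small amount of SB-431542 must be added to restrain TGFBR1. Here the stimulus is BMP7, which acts through BMP type I receptors and does not need TGFBR1. The reason for a second compound is therefore absent.

Prepare cultures with and without BMP7, and give each set either inhibitor or an equal volume of solvent about half an hour beforehand. Harvest protein at one hour, and collect RNA from parallel wells. After correcting the bands for loading, subtract the unstimulated vehicle value from both BMP7 values, then divide the inhibited response by the uninhibited one. A ratio near zero confirms the expected block.

The ID3 measurement can then be read in the ordinary way. If its induction is lost along with the phosphorylation, the result supports dependence on BMP type I receptor activity.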